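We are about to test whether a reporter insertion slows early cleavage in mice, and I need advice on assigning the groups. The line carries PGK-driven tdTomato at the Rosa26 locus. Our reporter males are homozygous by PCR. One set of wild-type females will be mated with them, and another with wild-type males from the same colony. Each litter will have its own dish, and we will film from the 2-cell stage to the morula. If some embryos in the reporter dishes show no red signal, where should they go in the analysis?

Keep them in the carrier group. Darkness causes mistakes when it is used to identify noncarriers within a mixed litter. In mouse embryos, for example, paternal PGK-driven reporters start out weak at Pou5f1 until the 8-cell stage and at Sox2 until the blastocyst stage, so early colour sorting risks putting carriers among the controls. Your reporter fathers are homozygous, however, and your controls come from separate wild-type matings. Parentage gives you every embryo's genotype, however bright or dim the reporter turns out to be.

1. Set up both kinds of mating on the same evenings, using females of matching age and strain. Use several males of each genotype so that one father cannot determine the result.

2. Record the father and mother on each dish at collection. Every embryo from a reporter male inherits one copy, while embryos from wild-type males inherit none.

3. Choose normal-looking 2-cell embryos in transmitted light, applying the same criteria to both groups. Do not exclude any for lacking colour, since that would select on reporter expression.

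4. Culture the groups in the same batch of medium and alternate their positions in the imaging chamber.

5. Film both at the same intervals and with the same illumination. Transmitted light is enough to time divisions.

6. Have someone who cannot see the dish labels score the divisions. Use intervals such as the time from the 4-cell to the 8-cell stage, because the exact time of fertilisation is uncertain after natural mating. Record arrested embryos as well.

7. Compare the groups with an analysis that accounts for embryos sharing a litter and a father. The comparison measures the overall effect of having a reporter father.

Assign every embryo by its cross and start filming as planned.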